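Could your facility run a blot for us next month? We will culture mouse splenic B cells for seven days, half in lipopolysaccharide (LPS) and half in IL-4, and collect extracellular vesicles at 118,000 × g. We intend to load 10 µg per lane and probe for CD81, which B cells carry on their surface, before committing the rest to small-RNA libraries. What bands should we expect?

Your plan takes one protein's presence as proof of a whole class of particles, under two different treatments. Such a test reports nothing whenever the particles lack enough of what it recognises, however well it performs next door. In hybrid fruit flies, an antibody that sees only one parent's version of a germ cell protein makes occupied ovary regions seem deserted, although control ovaries stain brightly.

Your LPS lane would be that reassuring control. Expect a strong band there, and a faint or missing one with IL-4, which could persuade you to abandon usable vesicles. This pattern is an observation from limited, qualitative blotting, and its cause is unknown. Surface expression doesn't predict it.

After seven days in IL-4 alone, CD9 is reliably detected, whereas CD81 and CD63 are not. CD9 is also strong with LPS, so let us use it throughout. Send 10 µg of each preparation, some cell lysate, and cell-free medium taken through the same spins, since serum can contribute CD9. We will run them without reducing agent, and look for a 22–27 kDa band above the medium control, with the debris marker calnexin appearing only in the lysate.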